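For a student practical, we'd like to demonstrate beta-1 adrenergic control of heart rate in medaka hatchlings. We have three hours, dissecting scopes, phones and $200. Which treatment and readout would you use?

I'd use isoproterenol with and without the beta-1 blocker metoprolol, counting heartbeats from phone videos. Small packs should roughly fit your budget.

Compare plain medium, 10 µM isoproterenol, 100 µM metoprolol and both together, with six hatchlings each. Film a baseline, give the blocker 30 minutes, then add freshly made isoproterenol and film again after 15 minutes. Hold fish in 3% methylcellulose and count 15 seconds of beats in slow playback. A rise that metoprolol blunts supports beta-1 control, although selectivity is less certain in fish.

Keep the temperature steady, since warm lamps can mimic the drug, and try the doses beforehand. If isoproterenol adds little, resting drive may already be high, so demonstrate slowing with metoprolol alone. Medaka feed soon after hatching, so check whether you need animal approval.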